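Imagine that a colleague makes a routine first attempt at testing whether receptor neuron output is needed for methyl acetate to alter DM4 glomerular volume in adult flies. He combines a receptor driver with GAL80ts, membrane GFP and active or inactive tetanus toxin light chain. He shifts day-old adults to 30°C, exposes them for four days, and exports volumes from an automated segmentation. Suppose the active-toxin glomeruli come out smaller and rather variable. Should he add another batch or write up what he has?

He should first open the stacks, with genotypes concealed, and examine the axons for swelling, fragmentation and loss. Tetanus toxin can damage fly olfactory receptor axons even when switched on after development. Segmentation assigns a volume to injured terminals too, and another identical batch would only measure that injury more precisely.

If both genotypes look damaged, he should investigate heat, overexpression and genetic background. If only the active-toxin flies do, he should change the schedule. Informal observations with one driver suggest that young adults and warm induction are the more vulnerable combination. Since his question is not about early adulthood, he can try eight adult days at 17°C followed by four days of exposure at 27.5°C. This may not remove all damage.

The aim is the gentlest induction that still stops output, which he should verify in projection neurons before comparing raw volumes. If healthy axons come only with restored transmission, he needs another silencing method as a cross-check. He should add flies or write up only once the axons are both intact and silent.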